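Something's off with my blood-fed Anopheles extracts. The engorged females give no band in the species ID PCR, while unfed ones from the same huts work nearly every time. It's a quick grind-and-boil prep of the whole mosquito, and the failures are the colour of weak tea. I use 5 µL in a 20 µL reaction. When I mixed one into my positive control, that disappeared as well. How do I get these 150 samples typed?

Dilute the extracts, because they contain a PCR inhibitor, almost certainly haem from the blood meal. The tea colour and the loss of your positive control both point to it, and 5 µL is a lot of crude extract.

Try eight failures at 1:10 and 1:50 in water, using 1 to 2 µL per 20 µL reaction with non-acetylated BSA at a final 0.4 µg/µL. Spin the extracts hard first and take from the top. Run each dilution with and without a spike of positive control.

- If the samples amplify, run all 150 at the most reliable dilution. The usual ribosomal targets are multicopy and tolerate dilution well.
- If the spike still fails, inhibitor remains. Use a polymerase sold for direct PCR from blood, or clean the extracts on silica columns.
- If only the spiked reactions work, there is too little mosquito DNA. Dilute less and add five cycles, or column purify the neat extract.

Keep the remaining extracts frozen, since they may also serve for blood meal identification. For future collections, type engorged females from a leg or two and store the abdomen separately, which keeps blood out of the reaction altogether.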